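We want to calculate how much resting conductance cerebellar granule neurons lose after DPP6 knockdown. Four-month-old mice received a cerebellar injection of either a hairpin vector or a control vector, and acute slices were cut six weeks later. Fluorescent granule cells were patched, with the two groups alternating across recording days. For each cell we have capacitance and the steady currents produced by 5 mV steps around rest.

Calculate each cell's conductance from its steps and compare the groups directly, with the mouse as the unit of replication.

Near rest, each set of open channels passes approximately I = g(V − E). Summing these currents and subtracting the values at two nearby voltages removes the reversal potentials, leaving G = ΔI/ΔV.

Now write control conductance at age t as B(t) + D(t), where D depends on DPP6 and B does not. If knockdown removes a fraction f of D, treated cells have B(t) + (1 − f)D(t). Subtracting at the same age gives fD(t).

Matching ages therefore cancels B, but the answer still depends on how large D has become. This matters in granule cultures at 8–10 days in vitro, which are still changing electrically and can show only a small difference despite an effective hairpin. Such cultures should be recorded on days 14–18.

These mice were adults before injection, so their granule cells had already matured and the subtraction estimates the adult effect. No later recording window is needed. Average G within each mouse, and report the group difference with its confidence interval.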